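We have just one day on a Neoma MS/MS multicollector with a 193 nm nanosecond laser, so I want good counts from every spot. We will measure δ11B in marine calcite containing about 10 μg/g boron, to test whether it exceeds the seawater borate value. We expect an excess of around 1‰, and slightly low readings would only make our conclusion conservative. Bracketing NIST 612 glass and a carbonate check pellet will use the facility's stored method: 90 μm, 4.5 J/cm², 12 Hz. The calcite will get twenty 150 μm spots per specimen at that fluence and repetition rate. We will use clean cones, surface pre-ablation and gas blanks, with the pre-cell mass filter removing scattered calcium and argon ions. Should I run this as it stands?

Let's see what could fake a 1‰ excess. Scattered calcium and argon ions raise the baseline around boron-10, which is the familiar problem in carbonates, but your pre-cell filter removes them. Pre-ablation deals with surface boron, and clean cones and gas blanks cover background. Glass and calcite ablate differently with a nanosecond laser, but the carbonate pellet should reveal an offset from that, at least under the conditions you use for it.

Those aren't the sample conditions, though. The glass and pellet get 90 μm and the calcite gets 150 μm. At the same fluence and repetition rate, that's about 2.8 times the area, and roughly that much more carbonate entering the plasma each second. Extra load can change plasma conditions and ion transmission, and boron's instrumental mass bias is so large that a small change could be worth a permil. Bracketing only corrects the bias the glass experiences, and the filter can't undo fractionation that happens upstream. The wider crater also changes down-hole fractionation. So the pellet could read perfectly while every calcite spot is shifted.

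Would the shift at least be low, and so conservative? Scattered ions would push it low, but you've removed that effect. I can't assign a sign to the loading effect on your instrument and tuning. If it's positive, it could create the very excess you're testing for, and twenty spots would only make the wrong answer more precise.

You could enlarge the standard spots too, but that means validating a new method on your only day. What would shrinking the calcite spots cost? You'd keep about 36% of the counts, so counting error rises about 1.7 times, or up to 2.8 times if amplifier noise dominates. Averaging twenty spots cuts random error about 4.5 times. Even if single spots scattered by 1‰, the standard error would be about 0.22‰ before calibration uncertainty. That's workable, and it's an error you can measure.

So I'd change one thing before running. Put the twenty calcite spots on the same 90 μm, 4.5 J/cm², 12 Hz method as the glass and pellet, so that the pellet actually checks the measurement your conclusion rests on.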